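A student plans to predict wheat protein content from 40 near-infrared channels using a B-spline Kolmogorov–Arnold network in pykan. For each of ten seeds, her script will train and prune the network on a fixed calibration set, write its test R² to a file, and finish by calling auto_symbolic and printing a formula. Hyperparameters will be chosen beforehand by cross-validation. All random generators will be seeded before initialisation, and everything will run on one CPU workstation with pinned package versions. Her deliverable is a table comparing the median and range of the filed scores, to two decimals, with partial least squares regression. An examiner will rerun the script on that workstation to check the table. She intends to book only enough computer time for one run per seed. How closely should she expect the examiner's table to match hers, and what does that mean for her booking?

The examiner will repeat the same ten calculations, so variation between seeds is no reason for the tables to differ. That variation sets the range she reports, and the examiner should recover it. The fixed calibration set and previously chosen hyperparameters remove two other sources of disagreement, while one CPU workstation with pinned packages rules out GPU behaviour and library changes. Partial least squares should reproduce for the same reasons.

The call to auto_symbolic might look more troubling. It chooses among candidate functions that can fit almost equally well, so a tiny numerical difference could produce a visibly different formula. But notice the order of operations. Each R² is already on file before that call, and the formula is no part of her deliverable. With the generators seeded afresh for each network, the symbolic step should not affect the next score either.

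What remains is whether identical seeds give identical arithmetic. Seeds govern random draws, but pykan also fits spline coefficients with a least squares solver when it initialises and updates its grids. Such routines, like multithreaded sums, do not always return the same final digits, even on one machine. Differences that small are invisible at two decimals unless training amplifies them. Here that is possible, because neighbouring infrared channels carry nearly the same information, and pruning turns a small difference near its threshold into a decision to keep or remove a connection. One altered network would probably move the median little, although it could change an end of the range.

She should therefore expect the tables to match to two decimals, with good confidence but short of certainty. Repeating all ten runs would be an expensive way to address the remaining doubt, since unstable arithmetic should show up in the unrounded coefficients long before training finishes.

She can keep her booking at one full run per seed. At the beginning of the session, she should launch one seed twice for just a few steps, including a grid update, and compare the coefficients. A mismatch would call for fixing the thread count or solver before continuing. If they are identical, she should go ahead as planned.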